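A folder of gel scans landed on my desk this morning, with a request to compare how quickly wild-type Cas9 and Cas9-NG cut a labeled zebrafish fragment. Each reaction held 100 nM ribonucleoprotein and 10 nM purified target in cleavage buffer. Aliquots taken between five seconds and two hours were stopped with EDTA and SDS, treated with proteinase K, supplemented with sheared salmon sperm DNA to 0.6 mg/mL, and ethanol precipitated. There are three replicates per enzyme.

The salmon DNA makes me check the order of additions. When that much sheared genomic DNA is present while Cas9 is searching, it can hold wild-type to a low plateau and leave a PAM-relaxed variant at baseline, well beyond what equal plasmid would do. Here it went in after the magnesium had been chelated and the protein denatured and digested. It served as a precipitation carrier and never met working enzyme. These are ordinary competitor-free time courses, and I can analyze them in the usual way.

1. I will check that the scans are unsaturated, then subtract local background from the substrate and product bands. The carrier is unlabeled, so it contributes no signal.
2. For each lane, I will calculate Y as product divided by the sum of product and remaining substrate. That ratio takes care of differences in overall recovery and loading.
3. I will plot Y against time for every replicate and fit Y = A(1 − exp(−kt)), allowing both parameters to vary.
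4. I will inspect the residuals. If they show a reproducible second phase, I will add another exponential with its own amplitude and rate. Otherwise I will keep the simpler fit.
5. I will make sure the samples cover the rise. If a reaction is essentially finished at five seconds, I can give only a lower bound on its rate.
6. I will tabulate the mean and spread of k and A for each enzyme, then divide the wild-type rate by the Cas9-NG rate. For single-phase curves, I will also give the half-time, ln(2)/k.

My report will describe the result as observed cleavage rates for this guide and purified fragment, at this enzyme concentration. That is the comparison I was asked for. No carrier titration or correction is needed, and I can start on the scans now.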